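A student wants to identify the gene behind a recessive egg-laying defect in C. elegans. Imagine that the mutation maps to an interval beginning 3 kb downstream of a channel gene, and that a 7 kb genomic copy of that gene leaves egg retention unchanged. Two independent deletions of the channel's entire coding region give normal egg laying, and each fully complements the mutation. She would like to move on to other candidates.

**1. When can failed rescue mislead?**

It can mislead when genetics supports the gene. For example, a compact exp-1 construct fails to restore social behavior, although two fosmids covering 70 kb succeed. Such a conflict warrants comparing one fosmid with a wider pair at equal dose.

**2. Does that conflict exist here?**

No. Animals lacking the channel lay eggs normally, and both deletions complement the mutation. This evidence argues against the candidate regardless of transgene size.

**3. What should she do next?**

She should set the channel gene aside and examine the other candidates, as planned.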